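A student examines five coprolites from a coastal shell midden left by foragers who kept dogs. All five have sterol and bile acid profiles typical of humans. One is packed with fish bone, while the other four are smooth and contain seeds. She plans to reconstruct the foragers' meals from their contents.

Coprolites with clearly human lipids can contain mostly dog DNA.

**1. What could her reconstruction get wrong?**
It could credit people with dogs' meals.

**2. Which specimens need checking, and how?**
All five do, including the smooth ones. She should shotgun sequence their interiors, verify ancient damage, and compare dog/(dog + human) read fractions with blanks, sediment and securely identified coprolites, because no validated cutoff exists.

**3. What if dog reads dominate one?**
She should report the disagreement, label it possibly canine and omit it from the human diet.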